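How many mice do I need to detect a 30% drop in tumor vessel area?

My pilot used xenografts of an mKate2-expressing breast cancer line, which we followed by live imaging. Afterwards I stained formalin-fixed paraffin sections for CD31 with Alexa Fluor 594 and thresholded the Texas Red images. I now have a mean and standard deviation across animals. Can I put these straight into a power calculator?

Best answer: Check those inputs first, because your vessel area may include tumor cells. mKate2 can still glow after paraffin processing, with no antibody or retrieval, and Texas Red filters collect it alongside your dye. That could inflate the mean severalfold and distort the variance.

Evidence for survival is qualitative and from airway, so photograph a dewaxed, DAPI-only section beside a matched reporter-negative tumor at equal exposure. Look for filled red cells. Restain fresh sections with Alexa Fluor 647, confirm negligible reporter bleed-through, and calculate your sample size from those measurements.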